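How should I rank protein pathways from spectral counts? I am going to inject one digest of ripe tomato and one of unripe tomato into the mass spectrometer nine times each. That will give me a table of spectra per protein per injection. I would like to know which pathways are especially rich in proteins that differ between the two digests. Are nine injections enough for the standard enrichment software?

The usual choice with nine replicates is gene set enrichment analysis (GSEA) with sample permutation, but replicate number alone doesn't make it trustworthy. On simulated RNA-seq counts with dispersions of 0.01 or less, it finds lots of enrichment where changes were merely sprinkled at random. Spectral counts might or might not behave that way. Repeat injections can agree very closely, though, so test yours.

Estimate the dispersion, for instance with edgeR, to see how near that range you are. Then, most importantly, assemble about 100 random sets from the proteins you detected, mirroring your pathways' sizes. Analyze them with sample permutation and your normal settings, and do this again for a few new batches. Don't substitute a plot of protein score against count, since a flat one cannot clear the method.

If next to none get below an FDR of 0.05, stay with sample permutation. If many do, rank your proteins by signed change and try unweighted preranked GSEA. It shuffles proteins and will probably overcall sets whose members vary together, so in that case lead your report with the pathways that also pass a correlation-aware test such as camera.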